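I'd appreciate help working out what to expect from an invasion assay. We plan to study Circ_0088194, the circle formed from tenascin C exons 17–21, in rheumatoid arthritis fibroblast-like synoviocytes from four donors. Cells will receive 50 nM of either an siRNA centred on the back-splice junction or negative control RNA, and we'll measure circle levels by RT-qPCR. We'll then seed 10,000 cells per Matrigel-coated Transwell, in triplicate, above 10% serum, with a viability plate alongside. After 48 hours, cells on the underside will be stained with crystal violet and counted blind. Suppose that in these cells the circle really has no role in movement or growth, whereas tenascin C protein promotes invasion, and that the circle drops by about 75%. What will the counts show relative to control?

The counts should be about the same as control, with knockdown-to-control ratios scattered around one across your four donors and no meaningful difference in viability.

Since tenascin C promotes invasion, it is natural to ask whether the siRNA would also silence its linear mRNA, which contains the same exons. That would require extensive pairing, including across the centre of the guide, where Argonaute cuts. Your siRNA is centred on the join from exon 21 back to exon 17, a sequence absent from the normal linear transcript. That transcript offers only about ten matching bases at each of two widely separated sites, too few for efficient cleavage. Destroying finished circles in the cytoplasm also leaves transcription and splicing of the host gene essentially untouched.

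Tenascin C protein should therefore stay at its usual level. Removing 75% of a circle with no role in movement or growth will leave similar numbers of stained cells under the membranes at 48 hours.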